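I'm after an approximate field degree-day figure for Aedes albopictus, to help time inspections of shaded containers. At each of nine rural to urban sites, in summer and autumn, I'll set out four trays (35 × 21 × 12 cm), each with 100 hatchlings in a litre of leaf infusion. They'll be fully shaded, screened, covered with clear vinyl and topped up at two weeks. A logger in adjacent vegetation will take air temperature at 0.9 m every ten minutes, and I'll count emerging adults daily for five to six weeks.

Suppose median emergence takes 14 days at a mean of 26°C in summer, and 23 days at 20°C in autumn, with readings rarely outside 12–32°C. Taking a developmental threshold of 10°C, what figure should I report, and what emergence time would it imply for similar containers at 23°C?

Your loggers measure air while the larvae experience water, so the first thing to consider is how far their mean temperatures could differ. A litre in a 35 × 21 cm tray is only about 1.4 cm deep and should follow the air with a lag of roughly an hour or two, which averages out over weeks. Sun on clear vinyl could cause substantial warming, but your trays are fully shaded, and the cover limits evaporative cooling. Even a persistent 1°C offset would shift the total by only about 6–10%. Air temperature is good enough here, and it is also what you will use to schedule inspections.

Summer gives (26 − 10) × 14 = 224 degree-days, and autumn gives (20 − 10) × 23 = 230. Using mean temperatures is reasonable because your readings stay almost entirely above the threshold and below the range where heat markedly slows development.

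Report approximately 230 degree-days above 10°C from hatching to median adult emergence, based on air temperature beside shaded containers of leaf infusion. At 23°C, similar containers accumulate 13 degree-days daily, so the average of 227 implies median emergence about 17–18 days after hatching.

Since half the adults will already have emerged by then, inspections meant to prevent emergence should come earlier, at roughly 10–12 days.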